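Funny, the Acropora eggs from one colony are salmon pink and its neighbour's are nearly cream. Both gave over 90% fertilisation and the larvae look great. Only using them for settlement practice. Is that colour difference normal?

Yes, that's normal. Acropora eggs range from cream through salmon to reddish orange, even between neighbouring colonies of one species. The colour comes from pigments the mother puts into the eggs, and since Acropora eggs carry no algal symbionts, pale ones aren't bleached. With over 90% fertilisation and healthy larvae, both batches are fine to use.

For settlement practice, offer a few larvae a conditioned tile or a small chip of crustose coralline algae from about day four or five, and add the rest once those attach and flatten within a day or so. Cream settlers are harder to spot on pale tiles, so get your eye in with the pink ones and use a torch held at a low angle.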